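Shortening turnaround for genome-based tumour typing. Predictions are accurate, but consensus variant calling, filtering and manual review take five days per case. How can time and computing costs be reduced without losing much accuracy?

I'd switch to one fast somatic caller with automatic filters, and keep consensus calling and manual review for uncertain cases. Classifiers built on mutation spectra and regional density pool thousands of variants, so scattered wrong calls rarely change the answer. One to two days from reads to prediction is a realistic target.

First, time each step on a few recent cases, since much of the five days may be spent waiting in queues or for a reviewer. Then make these changes:

- Drop variant-by-variant review for typing. Have someone check a one-page summary of purity, coverage, contamination, mutation count and spectrum, and review only variants that will be reported clinically.

- Use Strelka2 or whichever of your current callers best matches the consensus. Keep the matched normal, PASS filter, panel of normals and blacklist, because systematic artefacts do more harm than randomly missed calls.

- Compute only what the model uses. If it needs only SNVs, run structural variant and copy number analysis afterwards.

- Trigger the workflow automatically when sequencing ends and parallelise by genomic interval. If alignment dominates, DRAGEN or Parabricks can cut it to a few hours or less, provided your volume justifies the cost.

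Validate on about 100 previous cases, including low-purity, low-burden and any FFPE samples. You may already have the individual callers' VCFs, making this nearly free. Compare accuracy and changed predictions by tumour type, agreeing the acceptable loss beforehand, say two percentage points, and confirm it on new cases run both ways.

Use those results to set the score below which a case gets the full workflow, and also escalate failed QC or disagreement with pathology. If the single caller loses too much, check the spectrum of its calls that the consensus rejected. One recurring artefact, such as a false substitution in guanine runs, can cause most of the loss, so test a rule against it on top of your other filters. If that isn't enough, try the intersection of two fast callers, or retrain on the simpler calls. I'd reduce sequencing depth last, and only after downsampling tests, because low-purity tumours suffer first.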